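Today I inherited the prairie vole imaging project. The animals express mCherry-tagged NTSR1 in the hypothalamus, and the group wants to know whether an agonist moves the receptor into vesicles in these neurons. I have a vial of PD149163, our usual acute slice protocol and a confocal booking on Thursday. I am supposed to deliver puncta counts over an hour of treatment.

Puncta accumulate whenever ligand drives receptors inward, including any neurotensin released by my blade. Ordinary recovery could therefore use up part of the response before my first picture. I will let the slices recover in 1 μM SR48692 and leave them under this reversible block until imaging. Then come drug-free ACSF, a starting stack and 10 μM PD149163, which should overcome lingering blocker. Peptide release is only inferred, and the conditions come from mice, so I will also stimulate unprotected vole slices to see whether protection helps.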